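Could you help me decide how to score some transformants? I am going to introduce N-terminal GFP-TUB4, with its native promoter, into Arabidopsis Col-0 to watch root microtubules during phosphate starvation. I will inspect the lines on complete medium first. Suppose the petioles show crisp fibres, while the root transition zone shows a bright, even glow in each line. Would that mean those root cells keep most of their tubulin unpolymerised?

A GFP image shows where the tagged tubulin is, and that can differ from where the plant's own tubulin is. Wild-type GFP-TUB4 under its native promoter enters shoot arrays yet stays cytosolic in roots, line after line. Your glow would therefore be expected even with normal root microtubules. Here is how I would proceed.

First, stain sibling roots with an anti-tubulin antibody. Intact stained arrays together with diffuse GFP point to poor incorporation of the fusion. Barely detectable GFP would point to an expression problem instead.

Second, and most important, remake the reporter with alanine at position 166 in place of threonine. T166A gives strongly labelled root filaments, whereas aspartate there brings no improvement. Keep the N-terminal tag and the 1535 bp TUB4 promoter.

Third, view both versions in the transition zone, allowing for some residual haze. Measure root elongation and twisting against untransformed Col-0, and verify dynamics with a separate marker before quoting rates.

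Start the mutagenesis now, and use the T166A plants for the phosphate experiment.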